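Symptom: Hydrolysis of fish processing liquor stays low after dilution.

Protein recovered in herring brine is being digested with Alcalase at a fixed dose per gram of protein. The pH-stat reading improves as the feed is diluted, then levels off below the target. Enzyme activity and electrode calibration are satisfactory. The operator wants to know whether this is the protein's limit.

Possible cause: Small solutes may be depressing the whole plateau, since their amount relative to enzyme survives dilution. The evidence comes from bovine plasma, so fish liquor needs its own test.

Action: Dialyse an aliquot cold, with a membrane that retains its proteins, until the surrounding distilled water stays near its starting conductivity. Quantify protein afresh and dose accordingly. Run it beside untreated liquor at both extremes of loading. A higher dilute reading suggests the plateau was not the protein's limit. Confirm by measuring newly released amino groups, remembering that dialysis also removes existing small peptides.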